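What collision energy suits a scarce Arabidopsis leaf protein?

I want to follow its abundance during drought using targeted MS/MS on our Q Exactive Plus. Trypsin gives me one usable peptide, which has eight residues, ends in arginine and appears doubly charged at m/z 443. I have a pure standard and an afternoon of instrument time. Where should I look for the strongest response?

Peptides like yours usually yield the most fragment signal on a Q Exactive Plus at a direct collision energy of just 10-12. The customary NCE 27 converts to about 22 here, so even trimming several units overshoots.

Run your standard at the minimum of 10, then climb by 2 until the summed fragment area clearly drops. Do not wait for a hump, because the curve may slope downward from the outset. In that case, use 10 and report it as the instrument limit. This guidance comes from few peptides, so trust your own series.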